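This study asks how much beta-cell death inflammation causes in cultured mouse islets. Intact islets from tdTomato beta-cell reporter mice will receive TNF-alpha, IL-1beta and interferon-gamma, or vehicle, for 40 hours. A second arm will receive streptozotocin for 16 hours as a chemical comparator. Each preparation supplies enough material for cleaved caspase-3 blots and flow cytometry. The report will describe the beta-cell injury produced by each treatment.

Neither treatment will be presumed specific. This cytokine mixture can kill roughly half of islet cells, including non-beta cells, so whole-islet blots will serve only as evidence of overall apoptosis. Streptozotocin tends to be selective near 1 mM but almost uniformly lethal at 1.5 mM. Because those expectations rest on little replication, the comparator arm will include 0.5, 1.0 and 1.5 mM.

Each sample will comprise dispersed islets plus their supernatant, stained with a bright viability dye. After debris exclusion, events will be classed as live beta, live non-beta or dead. Dead events will receive no cell type, since tdTomato is lost during death.

The primary outcome, calculated for both types within each preparation, is:

Relative survival = (live cells of that type / all cells, treated) ÷ (the same fraction, matched vehicle).

Beads will verify similar recovery. A condition will be called selective only if beta survival declines while non-beta survival remains near one. Where both decline, we will report general islet injury and test a lower dose.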